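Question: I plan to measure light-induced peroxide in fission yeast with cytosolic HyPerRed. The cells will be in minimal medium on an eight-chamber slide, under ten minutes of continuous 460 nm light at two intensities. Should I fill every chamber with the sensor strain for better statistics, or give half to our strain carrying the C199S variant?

Best answer: Your treatment lands directly on your probe, and anything that changes a probe's output can pass for biology. Anti-androgen drugs, for instance, can raise a viability dye's signal without adding any cancer cells, probably because each cell converts more dye.

Your error would probably run the other way, hiding peroxide. In budding yeast, blue light bleaches HyPerRed enough to outweigh its brightening, so traces stay flat for about two minutes and then sink, faster at higher intensity, while peroxide climbs. Suspect this in your species too.

Split the slide. C199S ignores peroxide, so its traces will show how much fading you have. Image both strains identically, scale each cell to its starting brightness, and divide sensor values by the C199S average at each time and intensity. Extra peroxide should give a ratio above one.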